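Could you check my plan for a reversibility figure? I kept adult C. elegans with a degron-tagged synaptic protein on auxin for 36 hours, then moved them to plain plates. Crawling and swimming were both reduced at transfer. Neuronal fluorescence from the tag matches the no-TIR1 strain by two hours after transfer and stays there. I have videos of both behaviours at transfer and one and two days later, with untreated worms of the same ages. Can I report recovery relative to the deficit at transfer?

Yes, that comparison suits your experiment. Transfer becomes a misleading reference when protein stays scarce long after auxin is gone, allowing a slowly responding behaviour to fail during the supposed recovery. Your protein is fully back within two hours, which adds very little to a 36-hour exposure. You have no prolonged shortage after transfer and need no separate onset series for this figure.

For each behaviour and time, divide the treated mean by the mean for untreated worms of the same age, and call that ratio Q. Calculate the fraction recovered as [Q(t) − Q(0)] / [1 − Q(0)], where time zero is transfer. Zero means no improvement, and one means a return to control performance.

Do this separately for crawling and swimming, and derive confidence intervals from independent experimental repeats. Show the raw measurements too, since the fraction becomes noisy when the starting deficit is small. Put the fluorescence time course beside them, and describe any return towards control values as recovery.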